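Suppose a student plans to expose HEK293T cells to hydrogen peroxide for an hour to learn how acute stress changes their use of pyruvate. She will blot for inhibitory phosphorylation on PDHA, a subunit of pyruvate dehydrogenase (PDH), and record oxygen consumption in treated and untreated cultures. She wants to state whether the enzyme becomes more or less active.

**Would less phosphorylation and faster respiration establish activation?**

No. In these cells, peroxide produces both changes while inhibiting PDH by oxidizing cysteines on its DLAT subunit.

**What should she add?**

Laboratories disagree on this response, so she should check her own cultures. Alongside the blot, she should follow pyruvate-dependent NADH formation in mitochondrial lysates from the same samples, blocking lactate dehydrogenase with 0.2 mM GNE-140.

**How should she decide?**

If activity and phosphorylation move oppositely, the blot indicates direction fairly. If activity drops without phosphorylation rising, she should report activity and test DLAT oxidation.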